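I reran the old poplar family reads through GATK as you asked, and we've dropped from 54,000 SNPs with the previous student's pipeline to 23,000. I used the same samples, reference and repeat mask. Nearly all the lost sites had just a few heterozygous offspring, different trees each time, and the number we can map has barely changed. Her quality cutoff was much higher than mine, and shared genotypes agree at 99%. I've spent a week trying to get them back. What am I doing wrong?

Probably nothing, and you can stop trying to get them back. Her pipeline most likely overcalled heterozygotes, turning invariant sites into spurious rare SNPs. In a full-sib family, a real segregating allele should appear in about half the offspring or more. A few heterozygotes, in different trees each time, is the pattern of genotyping error, and your steady number of mappable markers says you've kept the useful information.

Her higher cutoff doesn't contradict that. Quality scores aren't comparable between callers, and PCR or alignment errors can score very highly. The 99% agreement only covers sites you both kept, so it misses these errors.

To close this off, I'd spend an afternoon on three checks:

- Plot allele balance for heterozygotes at the lost sites in her VCF. Errors will usually sit well below the 50% expected at shared sites.
- View about twenty lost sites in IGV, including the parents. Well covered parents should lack convincing support for the alternate allele.
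- In each VCF, sort all sites called in at least 80% of trees by the fraction heterozygous: below 0.2 (likely invariant), 0.2 to 0.8 (mappable) and above 0.8 (parents homozygous for different alleles). Count Mendelian errors separately in each class, including every minor allele call in the first, where her excess should lie. Only lost sites that fit 1:1 or 1:2:1 segregation merit rescue. If there are many, check which GATK filter removed them and, for GBS reads, that you didn't mark duplicates.

Then build the map with the mappable markers among your 23,000. Expect 19 linkage groups per parent, with similar coverage and a length similar to or shorter than hers. Save the comparison and both sets of settings so the drop is easy to explain in your methods.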